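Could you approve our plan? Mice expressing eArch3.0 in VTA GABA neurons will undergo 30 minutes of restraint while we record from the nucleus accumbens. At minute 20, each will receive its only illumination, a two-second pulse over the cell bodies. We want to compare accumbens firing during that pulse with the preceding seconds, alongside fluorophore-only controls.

A half-hour session makes me ask whether an intervention must keep working throughout, because effects can dwindle when a stimulus is sustained or repeated. Under continuous light, eArch3.0 inhibition of these neurons can weaken inside a minute, making them seem unimportant. The reason is unknown and findings vary between labs, so anyone lighting the entire session should start with eNpHR3.0 at about 10 mW and verify that it lasts.

That decline requires extended exposure, however, and your mice have none. The opsin sits idle for the first 20 minutes, so your one pulse meets cells that have never been inhibited by it, and ends two seconds later. Arch suits brief inhibition like this. Go ahead as written.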